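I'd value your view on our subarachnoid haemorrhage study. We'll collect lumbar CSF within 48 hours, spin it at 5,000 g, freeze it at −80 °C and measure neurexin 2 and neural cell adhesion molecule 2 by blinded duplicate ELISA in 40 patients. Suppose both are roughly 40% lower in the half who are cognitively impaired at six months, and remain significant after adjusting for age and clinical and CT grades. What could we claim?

Your samples will contain blood, and patients who do worse may have more of it, so I would first ask whether blood could lower both readings. Dilution alone would require roughly 40% of the sample to be extra plasma, far beyond typical bloody CSF. Haemoglobin or plasma proteins could interfere with the ELISA, but dilution and washing limit this, and residual haem peroxidase activity would tend to raise a sandwich signal. Spike recovery and dilution linearity in your most pigmented samples would reveal any substantial suppression.

The spin is harder than usual for CSF and might rupture some fragile cells. However, 5,000 g will not pellet soluble ectodomains or small vesicles, and removing cells before freezing prevents much greater lysis and protease release. Tube walls can also adsorb dilute proteins, but with uniform tubes, volumes and thawing, losses should be similar between groups. Extra protein in bloodier samples would, if anything, protect against adsorption. Neither step is likely to create a 40% deficit that tracks later cognition.

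You could claim that lower early lumbar CSF concentrations of neurexin 2 and neural cell adhesion molecule 2 are associated with cognitive impairment at six months, after adjustment for age and clinical and CT grades. That makes them candidate prognostic markers. It would not establish that they cause impairment, measure synapse loss or provide two independent signals, and individual prediction would need validation in a new cohort.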